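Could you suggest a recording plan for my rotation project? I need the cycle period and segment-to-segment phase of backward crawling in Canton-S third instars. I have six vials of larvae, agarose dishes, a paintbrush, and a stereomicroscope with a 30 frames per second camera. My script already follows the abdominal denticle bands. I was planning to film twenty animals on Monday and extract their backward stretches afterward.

Those stretches will mostly last one or two waves, and brushing the head gives only a fleeting stimulus. Before filming, split off one filament of dental floss and tie it around each larva's thorax, snug enough to indent without cutting. Leave it in place. The steady squeeze elicits 3–10 backward waves per bout, with abdominal lags resembling those of the isolated nervous system. There is little guidance on tightness, so try a few animals first, tying the next more loosely if peristalsis stops. Analyze straight bouts of at least three waves, and report them as constriction-induced.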